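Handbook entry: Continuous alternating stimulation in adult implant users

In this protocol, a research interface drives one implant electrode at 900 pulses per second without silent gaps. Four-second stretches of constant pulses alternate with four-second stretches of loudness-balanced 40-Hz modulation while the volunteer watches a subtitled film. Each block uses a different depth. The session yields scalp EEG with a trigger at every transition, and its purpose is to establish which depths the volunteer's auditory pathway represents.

These recordings combine a brief cortical response to each transition, a steady-state response that follows the modulation, and electrical artifact. The transition response usually disappears below full depth even when modulation remains encoded, so its growth curve gives inflated or undefined thresholds. Base your result on the steady-state response.

1. Sample at about 262 kHz, because conventional anti-aliasing filters stretch each artifact into the next pulse.

2. Analyze the mastoid opposite the implant against Cz, since same-side channels stay contaminated. Interpolate linearly from 100 µs before each pulse onset to 900 µs after, before any filter can spread the artifact.

3. Verify every volunteer's delay, because leftover artifact can pass a significance test. Record five minutes each at 34, 37, 40 and 43 Hz at full depth, and regress unwrapped phase lag in degrees on frequency. Slope/360 is latency in seconds, with 30–50 ms indicating neural activity and near zero indicating artifact. Phase should also agree across depths without sticking at 0° or 180°. Record contaminated cases as unmeasurable.

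4. Cut the modulated stretches into about 200 two-second, whole-cycle segments per depth. Reject the 5% with the largest peak-to-peak amplitudes to limit noise, and take each remaining segment's complex 40-Hz Fourier coefficient.

5. Test for consistent phase-locking with T² = N·mᵀS⁻¹m, where m and S are the mean and covariance of the real and imaginary parts over N segments. Require p < 0.05 for F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom, and confirm that random halves agree.

6. Report the shallowest significant depth as an upper bound, with the noise, SD/√N. Flag failures at deeper settings. Do not extrapolate from amplitude, which changes little with depth.

A missing response does not establish missing encoding. Support is limited to adults, one manufacturer, one apical electrode and depths of at least 25%. Perceptual claims need behavioral testing.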